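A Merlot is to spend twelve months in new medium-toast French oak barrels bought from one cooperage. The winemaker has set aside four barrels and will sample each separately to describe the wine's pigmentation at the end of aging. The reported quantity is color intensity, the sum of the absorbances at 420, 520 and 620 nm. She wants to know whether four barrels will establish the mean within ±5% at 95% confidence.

Demanding dozens of barrels here would waste oak. That need arises when anthocyanins are estimated by subtracting sulfite-resistant color from total pigment color, where a small remainder can have a coefficient of variation (CV) of 30–50%. Her readings are added, so nothing is magnified, and a CV near 3% is a reasonable start.

Each barrel deviates independently, so averaging n barrels gives a relative standard error of CV/√n. Multiplying by Student's t gives the interval: 3.18 × 3/√4, or ±4.8%. She can proceed with four and report the interval achieved.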